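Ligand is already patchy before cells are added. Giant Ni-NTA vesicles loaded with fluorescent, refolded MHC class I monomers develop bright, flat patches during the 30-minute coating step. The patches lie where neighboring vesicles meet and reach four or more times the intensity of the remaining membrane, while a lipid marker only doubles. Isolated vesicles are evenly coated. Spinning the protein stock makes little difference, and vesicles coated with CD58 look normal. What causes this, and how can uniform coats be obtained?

Most likely the MHC is binding to itself across neighboring vesicles and collecting in the adhesions. Refolded, dye-labeled class I can do this without any receptor, while CD58 doesn't, probably because membranes concentrate and align it so that weak interactions cooperate. Two membranes explain the doubled lipid signal, but fourfold protein means real enrichment.

For the next attempt, dilute the vesicles five- to tenfold and coat with occasional gentle mixing in osmotically matched buffer containing 0.1% BSA. Your isolated vesicles show that preventing contact works. Keep them sparse afterward.

Whether the stickiness is native or comes from preparation is uncertain, so compare these fixes side by side, aiming for round vesicles whose overlaps only double in both channels:

- Spinning won't remove small aggregates or MHC that has lost peptide or β2-microglobulin. Repurify by size exclusion, use the monomer peak fresh, and coat with about 10 µM peptide, plus 1 µM untagged β2-microglobulin if needed.
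- Hydrophobic dye or overlabeling can cause sticking. If unlabeled MHC gives no flat contacts in the lipid channel, relabel with a hydrophilic dye at one dye or fewer per molecule.
- Crowding strengthens weak self-association. Try three- to tenfold less protein, or 1 to 2% nickel lipid, though patches can still form at 2%.

If patches persist, add 1 to 2% PEG2000 lipid, checking that receptor binding survives, or use supported bilayers. Self-binding alone is no reason to discard the batch, but confirm that cells respond less to a weaker peptide on the same MHC. Image before adding cells and analyze only initially isolated vesicles, since existing patches can mimic synapses.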